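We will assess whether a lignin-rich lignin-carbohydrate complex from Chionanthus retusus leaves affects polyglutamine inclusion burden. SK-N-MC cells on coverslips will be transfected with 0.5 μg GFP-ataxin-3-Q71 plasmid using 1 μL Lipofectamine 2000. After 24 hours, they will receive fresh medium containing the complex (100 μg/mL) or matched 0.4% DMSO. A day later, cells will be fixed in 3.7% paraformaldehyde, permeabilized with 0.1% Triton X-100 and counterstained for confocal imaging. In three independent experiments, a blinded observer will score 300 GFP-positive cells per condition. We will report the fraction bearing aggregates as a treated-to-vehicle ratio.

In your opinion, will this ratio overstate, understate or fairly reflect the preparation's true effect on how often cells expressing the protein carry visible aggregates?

Let's follow what touches the cells, in order. Lipofectamine and DNA come first, and a polyphenolic polymer could plausibly bind those complexes and change which cells get transfected. But we add the preparation 24 hours later, in fresh medium, when plasmid uptake is essentially finished. Both arms therefore start from equivalent transfections, and we score only GFP-positive cells. There is little room for delivery to move the ratio. DMSO can influence protein folding, but both arms get the same 0.4%.

Next comes the preparation itself. Lignin fluoresces, so could retained material pass for green inclusions? It would have to survive the washes, sit within GFP-positive cells and form puncta of comparable brightness. Lignin is a fairly weak, broad emitter that is best excited in the ultraviolet, whereas an inclusion packed with overexpressed GFP is very bright at 488 nm. At settings suited to those inclusions, we wouldn't expect many false calls. A treated, untransfected coverslip would confirm that cheaply. Absorption of light by the brown material is also negligible across a washed monolayer.

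Then we fix and permeabilize. Triton can extract soluble GFP protein, which would hide diffusely labelled cells and enrich our count for those with inclusions. Here, though, paraformaldehyde has already crosslinked the protein in place, and GFP fluorescence survives this treatment well. Any modest loss of signal applies to both arms, and we have no good reason to expect it to differ enough to distort their ratio.

So we should expect the ratio to fairly reflect the preparation's effect on how often expressing cells carry visible aggregates. It describes the outcome 48 hours after transfection, following one day of treatment, and a value below one would mean fewer inclusion-bearing cells among expressers, whether through slower formation, faster clearance or lower levels of the protein.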